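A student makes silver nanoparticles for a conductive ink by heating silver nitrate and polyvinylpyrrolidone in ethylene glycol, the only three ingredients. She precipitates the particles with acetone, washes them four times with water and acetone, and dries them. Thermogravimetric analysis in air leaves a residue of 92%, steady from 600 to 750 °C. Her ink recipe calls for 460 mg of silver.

**1. When does such a residue overstate silver?**

It does so when something else survives heating. Sodium borohydride reduction, for example, produces sodium borate, which acetone can precipitate with the particles at every wash. Even a steady residue is then only an upper bound.

**2. Does that apply here?**

It does not. Ethylene glycol was her reductant, and no ingredient contains boron or sodium. She can read the residue as silver in the usual way.

**3. How much powder does she need?**

She should weigh 460 mg / 0.92, which is 500 mg.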